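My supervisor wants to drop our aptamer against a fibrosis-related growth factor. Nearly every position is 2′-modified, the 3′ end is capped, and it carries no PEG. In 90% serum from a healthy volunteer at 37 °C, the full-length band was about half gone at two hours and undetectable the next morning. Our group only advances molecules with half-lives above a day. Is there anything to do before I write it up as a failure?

All of your serum came from one volunteer. Half-lives can differ over tenfold between human sera, and a highly reactive one can destroy even an approved drug's oligonucleotide within an hour or so. Your two hours could therefore be good or poor.

To find out, order pegaptanib's oligonucleotide, capped and without PEG. Use it to rank at least three individual sera that have not been heat-inactivated, including your volunteer's. Run both aptamers side by side in each, at equal concentration in 90% serum at 37 °C. Quench the zero sample before adding aptamer, and collect the others at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the full-length band to exp(−kt) and compare half-lives, 0.693/k, within each donor.

Keep your molecule if it equals or beats the reference in the harshest serum, lasts long enough in the others, and still binds. Redesign if it consistently loses. This rule rests on limited evidence, so repeat a close result before taking it to your supervisor.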